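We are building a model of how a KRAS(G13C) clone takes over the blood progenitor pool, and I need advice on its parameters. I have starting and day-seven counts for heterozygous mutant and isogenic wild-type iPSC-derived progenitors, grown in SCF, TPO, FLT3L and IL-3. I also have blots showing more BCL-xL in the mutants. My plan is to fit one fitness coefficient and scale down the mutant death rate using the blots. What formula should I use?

Fit a separate coefficient for each cytokine environment, because its sign can change. Mutants outdo wild type in survival and cycling under SCF plus FLT3L, but produce fewer cells when given IL-3. Your present counts could make the model predict extinction of a clone that would win under leaner conditions.

Start matched numbers of lineage-negative CD34+CD43+ cells in your current medium, in SCF plus FLT3L, and in that pair supplemented with IL-3. Obtain bead-calibrated viable counts after seven days. With R as mutant count divided by wild-type count, the average net growth difference per day is s = ln(R on day seven / R on day zero) / 7. See whether IL-3 turns s negative.

Drop the BCL-xL scaling. The blot reflects cells that remained, and their level can be high while mutants overall die more. Constrain the model with EdU and Annexin V/7-AAD measurements that include dying cells.

Reports from other groups disagree, so verify the signs and estimate uncertainty from separate differentiations. Predicting takeover in actual marrow requires its own validation.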